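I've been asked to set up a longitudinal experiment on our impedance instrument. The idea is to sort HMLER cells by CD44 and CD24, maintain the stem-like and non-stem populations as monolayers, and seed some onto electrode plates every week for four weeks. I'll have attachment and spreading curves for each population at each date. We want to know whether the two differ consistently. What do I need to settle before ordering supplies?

An impedance curve comes from all the cells on the electrode together, so it reflects whatever my stock flask contains that week. That makes the stock medium my biggest decision.

Mammosphere medium is tempting. But when sorted HMLER cells grow attached in it, the stem-like culture picks up epithelial-looking CD24-high cells within two weeks and the non-stem culture dies. My later curves would compare a mixture with dying cells. Complete medium with serum holds both phenotypes for roughly a month, which just covers my schedule. The work behind this is limited and labs get different results, so I'll check our own stock first.

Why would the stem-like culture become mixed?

The medium makes the difference, but the responsible ingredient is unknown, since the recipes differ in much more than serum. Stem-like cells may differentiate, or rare cells carried through the sort may grow out.

My steps are the same either way.

1. I'll sort both populations to above 99.5% purity and record viability, appearance and CD44/CD24 profiles.
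2. I'll make DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin, adding 1 µg/mL puromycin only if our line is resistant.
3. I'll grow each population attached for 14 days in this and in mammosphere medium.
4. I'll compare them with my starting records, looking for healthy mesenchymal, CD24-low stem-like cells and healthy epithelial, CD24-high non-stem cells.
5. On every recording day, I'll restain and gate against parental cells. If CD24 climbs or epithelial islands appear in the stem-like flask, I'll check the medium before re-sorting.

If neither medium keeps both alive and distinct, I'll record only from freshly sorted cells. Otherwise the series goes ahead in the one that passes, with complete medium as my first choice.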